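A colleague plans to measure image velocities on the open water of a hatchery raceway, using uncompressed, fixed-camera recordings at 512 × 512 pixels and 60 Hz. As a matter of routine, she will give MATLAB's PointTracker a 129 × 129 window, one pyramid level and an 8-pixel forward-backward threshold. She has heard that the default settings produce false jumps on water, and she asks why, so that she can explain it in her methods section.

Her settings are appropriate, but the cause of the jumps is unknown. Practical experience establishes that they occur on water without distinct objects when the window is 31 × 31 with three levels, and that her configuration reduces them while slowing computation.

The tracker may mistake one ripple for another. However, the success of a large window does not confirm that, since it could simply be averaging away fast local motion, some of it real. Nor can she credit the window alone, because the pyramid depth changes with it and either might provide the entire benefit. Even the lack of objects is not isolated as the cause, since water also moves differently from solid scenes.

Her threshold addresses the fact that 0.25 pixels rejects most water tracks. Allowing 8 keeps more without improving their accuracy, and it is a workable choice with no proven edge over intermediate values.

She should go ahead as planned, and write that the settings were chosen to reduce false jumps and retain tracks, without asserting a mechanism.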